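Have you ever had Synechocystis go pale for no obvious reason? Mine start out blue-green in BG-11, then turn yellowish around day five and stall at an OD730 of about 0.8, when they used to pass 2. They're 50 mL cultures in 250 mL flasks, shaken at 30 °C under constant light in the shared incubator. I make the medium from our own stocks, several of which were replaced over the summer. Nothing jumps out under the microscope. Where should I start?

Start with the replaced stocks, especially nitrate. Yellowing at a repeatable OD suggests a nutrient running out, and nitrogen starvation strips the blue phycocyanin. BG-11 needs 1.5 g/L sodium nitrate. Phosphate, sulfate and iron are next, particularly if the ferric ammonium citrate has precipitated.

Split a freshly yellowing culture six ways. Give four portions one each of nitrate, phosphate, magnesium sulfate or iron at normal BG-11 strength, freshly made from powder. Give the fifth everything and the sixth nothing. Regreening within two or three days identifies the stock to remake.

If none recovers, try a healthy inoculum in another lab's BG-11. Good growth points to your remaining stocks, including trace metals. If that also pales, check whether someone changed the incubator's lighting or CO2, aiming for 30 to 50 µmol photons/m²/s.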